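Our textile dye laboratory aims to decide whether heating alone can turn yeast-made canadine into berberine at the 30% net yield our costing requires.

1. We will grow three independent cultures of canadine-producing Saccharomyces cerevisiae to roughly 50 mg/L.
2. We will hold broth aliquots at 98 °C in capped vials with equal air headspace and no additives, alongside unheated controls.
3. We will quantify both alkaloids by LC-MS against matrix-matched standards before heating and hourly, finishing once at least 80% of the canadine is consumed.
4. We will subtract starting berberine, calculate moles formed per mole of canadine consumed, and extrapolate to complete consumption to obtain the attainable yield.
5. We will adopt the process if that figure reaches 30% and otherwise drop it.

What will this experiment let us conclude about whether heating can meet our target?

Canadine has to lose four electrons to become berberine, and I would expect that to happen in two stages, through a partly oxidized species such as dihydroberberine or its iminium form. A molecule therefore counts as consumed after the first stage but as product only after the second. The outline measures the two ends and nothing between them.

That makes me doubt step 4. The extrapolation assumes that berberine formed per canadine consumed stays constant, but if the second oxidation is slower, the ratio will keep climbing after most of the canadine has gone. Suppose 100 parts of canadine have become 20 of canadine, 16 of berberine, 40 of intermediate and 24 of side products. The calculation gives 20% and we drop the process, although converting the waiting intermediate would bring us to 56%. Our assay would not distinguish that material from permanent loss.

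The error could also run the other way. Berberine held in hot broth might demethylate or react further, so an extrapolated pass could promise a yield that the vial never contains. Hourly samples might reveal a drifting ratio, but they cannot tell me where it ends up after we stop.

I am less worried about running out of oxygen. Canadine at 50 mg/L is about 0.15 micromoles per millilitre, while a millilitre of air holds roughly nine micromoles of oxygen, so a reasonable headspace should suffice unless the broth consumes a great deal. Berberine made during growth is covered by the baseline subtraction, conversion without heat by the controls, and ion suppression largely by the matched standards.

As written, then, the experiment can show that heating makes berberine and how much is present at the stopping point. If that already exceeds 30% of the starting canadine, the target is met. I am confident that a lower figure would not establish failure, though I cannot predict how much intermediate will actually accumulate.

I would keep the cultures and controls but change the stopping rule, continuing to heat until berberine itself levels off or falls. We should then divide the highest measured net berberine by the starting canadine, in moles, and adopt the process if that reaches 30% across the three cultures.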